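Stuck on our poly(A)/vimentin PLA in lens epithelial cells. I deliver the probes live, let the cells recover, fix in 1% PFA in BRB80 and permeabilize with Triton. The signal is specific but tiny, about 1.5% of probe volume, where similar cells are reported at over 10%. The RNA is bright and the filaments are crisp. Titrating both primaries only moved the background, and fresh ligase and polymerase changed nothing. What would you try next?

I'd switch to methanol fixation followed by acetone. Even 1% PFA can lower RNA/vimentin PLA signal while leaving the RNA bright and the filaments crisp, possibly because crosslinking masks epitopes or hinders the reaction. Your titrations and fresh enzymes also argue against limiting reagents. Because the probes hybridize in live cells, you can fix to suit the protein, and methanol generally retains their signal. Swapping BRB80 for PBS is unlikely to help.

Load one batch of cells and split it between your current protocol and methanol at −20°C for 10 minutes, followed by acetone at −20°C for 2 minutes and three PBS washes, with no Triton step. Keep the antibodies constant, use RNase-free solutions, and give each condition a no-probe or scrambled-probe control. Use coated glass in an acetone-resistant dish and don't let the samples dry. The gain may vary with antibody and cell type, so measure about 30 cells per condition and repeat, judging by PLA signal since staining can look identical. Record total probe volume too, because losing soluble RNA can raise the percentage without improving detection. To confirm that the extra signal depends on filaments, disrupt vimentin with 6 mM acrylamide for 4 hours before fixing, which should nearly abolish it.

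If fixation makes little difference, I'd suspect the vimentin epitope. An antibody can stain filaments beautifully yet bind too far from the RNA, or at a site covered by associated proteins, and titration won't fix that. Try one against a different domain, or a polyclonal, keeping the host species compatible with your PLA probes. After that, compare recovery times of about 15, 30 and 60 minutes, since probe that is unbound or collecting in vesicles inflates your denominator.

Before spending much more, check which fixative the published figure used and how it was calculated. PLA volume depends strongly on amplification time, thresholds and deconvolution, and including nuclear poly(A) signal will pull your percentage down. Reanalyze with a cytoplasmic mask and count dots per cell too.

If it stays near 1.5% through all this, run the published cell type alongside yours, fixing both in methanol and acetone. Getting about 10% there would suggest that your lens cells really have less association, and a small, specific signal is still usable for comparing conditions.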